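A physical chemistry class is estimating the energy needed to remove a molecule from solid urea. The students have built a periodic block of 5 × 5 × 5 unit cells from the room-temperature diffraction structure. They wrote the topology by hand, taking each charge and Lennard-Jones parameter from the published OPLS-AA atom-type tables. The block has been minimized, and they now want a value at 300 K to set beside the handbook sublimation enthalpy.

The ordinary calculation is appropriate here. Urea needs special caution when its parameters come from LigParGen, which calculates charges for each molecule. Those much stronger charges appear to turn the crystal into an amorphous solid whose energy still looks reasonable. These students took their charges from the atom-type tables, and that model keeps urea's experimental packing, so they can proceed as planned.

1. Bring the minimized block to 300 K and 1 bar, allowing the three box lengths to scale independently. Wait for the volume and potential energy to level off.
2. Continue for 10 ns and average the potential energy to obtain E(crystal). Look through the trajectory as you would after any simulation. The two equivalent cell axes will fluctuate around a common mean, which is normal thermal motion.
3. Simulate one molecule in vacuum at 300 K with the same parameters and a thermostat suited to small systems, such as a Langevin thermostat. Its average potential energy is E(isolated). A minimized molecule will not do, because the crystal average includes thermal vibration.
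4. Calculate the cohesive energy as E(crystal)/N − E(isolated). Urea has two molecules per cell, so N is 250. The result is negative because the solid is bound.
5. Reverse the sign and add RT, about 2.5 kJ/mol, to estimate the sublimation enthalpy. This term accounts for the pressure-volume work of forming an ideal vapor.
6. Divide each run into consecutive blocks and use the scatter of the block averages to estimate the statistical uncertainty.

Measured sublimation enthalpies lie at roughly 90 to 100 kJ/mol, so the comparison should allow for that spread. The simulated crystal will probably be somewhat denser than the real one. This is common among fixed-charge urea models and is no reason to change parameters. The students can report their estimate with its uncertainty and cite the tables they used.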